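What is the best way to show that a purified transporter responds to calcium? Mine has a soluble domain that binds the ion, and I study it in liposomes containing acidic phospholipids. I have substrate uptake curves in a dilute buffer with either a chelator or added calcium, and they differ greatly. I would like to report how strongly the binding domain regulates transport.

Uptake curves arise from a working protein in a membrane that retains substrate, and calcium can affect both. Divalent cations balance acidic headgroups. Removing them at low salt apparently destabilises vesicles, so restoring calcium can resemble activation.

Separate these effects by giving the lipids magnesium throughout. Reconstitute calcium-stripped protein with 5 mM EGTA and about 3 mM MgCl₂. Avoid carrying over EDTA, which binds magnesium strongly. Compare EGTA alone against EGTA plus excess calcium, with about 1.5 mM free Mg²⁺ in each and identical pH. Calculate the magnesium totals separately, because calcium displaces it from EGTA. Keep magnesium in your washes as well.

Run a construct without the binding domain and a folded binding-site mutant through both conditions. Report regulation only if calcium changes the wild type's initial rate per mole of incorporated protein and leaves both controls unchanged.

This advice rests on one carrier at low ionic strength, so let the sensor-free control confirm that your buffer works. Some transporters really are regulated, and magnesium is not inert if it forms part of your substrate.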